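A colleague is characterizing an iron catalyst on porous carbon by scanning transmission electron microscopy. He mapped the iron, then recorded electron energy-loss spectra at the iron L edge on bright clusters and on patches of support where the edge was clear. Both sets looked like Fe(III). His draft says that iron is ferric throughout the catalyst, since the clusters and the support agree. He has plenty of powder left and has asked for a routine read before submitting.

The draft's claim goes beyond these measurements. An electron probe, like an X-ray microbeam, gives a clear edge only where enough iron lies in its path. The support patches may therefore contain smaller aggregates of the same material as the clusters. Thinly dispersed iron would give no usable edge, although it could make up most of the total and have another oxidation state. Additional clear patches would leave that possibility open.

He should measure bulk iron XANES on the same batch, with the same exposure to air, and compare the resulting oxidation state with that of the clusters. Because the techniques differ, he should run the same reference compounds on both instruments. He should also place his probe positions on a histogram of iron signal per unit thickness, and sum many weak spectra from the faintest support.

A ferric bulk result would support the draft. A different result would point to missed iron or to changes caused by preparation or the beam. For now, he can write that the measured locations are ferric, give their relative loading, and leave the overall state undetermined.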